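The dye DiI is meant to outline membranes so that cell protrusions can be counted. Yet it can poorly fill the thin tubules induced by an overexpressed membrane protein, possibly because it prefers some membranes to others. Those tubules then go undercounted.

A PCR marker is meant to pick out one Listeria lineage. Some true members lack the marker gene, probably deleted by mobile DNA, so discarding the negatives throws away isolates of the very strain being traced.

Both methods define a group by a property that only some members have.

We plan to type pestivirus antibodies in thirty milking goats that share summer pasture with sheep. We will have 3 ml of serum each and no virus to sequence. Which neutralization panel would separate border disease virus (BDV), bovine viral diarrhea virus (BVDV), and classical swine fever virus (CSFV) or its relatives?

The CSFV-like viruses are another uneven group. A single test strain would be our dye or marker, and antibodies that barely neutralize it would be the missed members. Cross-reaction adds a twist: those sera could be positively assigned to BDV, so following up only unassigned samples would not rescue them.

In sheep, one CSFV strain is insufficient. Antibodies to a CSFV-related ovine pestivirus neutralize genotype 2 well, but genotype 1 usually worse than BDV. In goats this is a suspicion, to be checked as follows.

1. Start with one genotype 1 and two genotype 2 strains, BVDV-1, BVDV-2, two BDV strains and, if available, the ovine virus.
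2. Titrate together to endpoint, looking for a gap between genotypes.
3. Require a fourfold lead between species, using each one's best titer.
4. Refer CSFV leads to the veterinary authority, and seek RNA for sequencing at kidding.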